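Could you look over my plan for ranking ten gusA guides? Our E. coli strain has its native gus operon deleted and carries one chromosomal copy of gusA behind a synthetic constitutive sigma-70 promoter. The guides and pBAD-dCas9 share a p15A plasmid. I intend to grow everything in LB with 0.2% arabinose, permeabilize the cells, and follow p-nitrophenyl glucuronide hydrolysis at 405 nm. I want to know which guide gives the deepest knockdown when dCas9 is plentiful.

A hasty ranking from raw yellow color would mistake a thin culture for a strong guide, so compare rates corrected for cell density. Your induction plan can stay as it is.

Arabinose causes trouble when the target depends on a catabolite-sensitive promoter, as native gusA does. There, 0.2% can flatten the control signal, and it is better to begin with the dCas9 that pBAD leaks uninduced. Your gusA is transcribed from a synthetic constitutive promoter, so that regulation has been removed.

1. Dilute each guide strain and a no-guide strain into selective LB with 0.2% arabinose, using independent replicate cultures.
2. Allow the same number of doublings for all strains, with enough growth to dilute the GusA made before induction.
3. Wash the cells, note OD600, and permeabilize with SDS and chloroform.
4. Add substrate, take the linear slope at 405 nm, and divide it by cell volume and OD600.
5. Divide the no-guide value by each guide's value.

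The largest reproducible ratio identifies the guide you want.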